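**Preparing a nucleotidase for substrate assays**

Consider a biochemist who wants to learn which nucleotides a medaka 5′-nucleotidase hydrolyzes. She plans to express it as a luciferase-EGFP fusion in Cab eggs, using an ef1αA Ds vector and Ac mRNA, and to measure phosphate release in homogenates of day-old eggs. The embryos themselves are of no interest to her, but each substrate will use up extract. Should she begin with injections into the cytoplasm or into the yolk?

She should begin with the yolk, while running the cytoplasm alongside it at first. The convention of injecting medaka in the cytoplasm serves experiments that need expression in embryonic cells. A homogenate also recovers protein from the remainder of the egg, so the best site for the embryo need not be the best for extraction.

For unfused luciferase-EGFP expressed from this kind of vector with Ac mRNA, yolk delivery multiplies activity per unit of total protein by about 3.5 at one day. The effect depends on the promoter and is absent with β-actin. Yolk injection can also produce active 5′-nucleotidase fusions, although the size of any advantage for them has to be measured.

The injection solution should contain 10 ng/µL of the ef1αA vector and 100 ng/µL of Ac mRNA. A clutch of one-cell eggs is separated into three lots. The first receives 2–4 nL in the yolk, the second receives a matching volume in the cytoplasm, and the third receives nothing. That last lot is essential, because eggs contain phosphate and phosphate-releasing enzymes of their own.

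The lots are counted and kept at 28°C. Around 30% of yolk-injected eggs and 20% of cytoplasm-injected eggs can be expected to die before harvest. One day after fertilization, the fluorescent eggs are homogenized whole, as are the controls, and all are assayed with the same substrate.

For each injected lot, yield is (A − nb)/N. Here A is total nucleotidase activity, n is the number of eggs homogenized, b is the activity per uninjected egg, and N is the number originally injected. Dividing by N penalizes a site for the eggs it kills. The proportion of fluorescent eggs is no substitute, as it stays high even when little enzyme is made.

After repeating this on a few clutches, she should make her substrate-panel extract by yolk injection if its yield is higher, and by cytoplasmic injection otherwise.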